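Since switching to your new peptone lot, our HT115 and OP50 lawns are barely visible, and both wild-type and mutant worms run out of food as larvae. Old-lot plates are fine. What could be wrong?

The new lot most likely supports bacterial growth poorly, leaving the worms short of food. Go back to the old lot or another bacteriological peptone for now.

To exclude a preparation error, check that the product type matches, then pour both lots side by side at 2.5 g/L with identical other ingredients and seed from one culture. Include the new lot at 5 g/L. Better lawns at double strength suggest low nutrient content, while worse ones suggest an inhibitor. If the difference holds, send us both lot numbers and lawn photographs with a replacement request.

Existing plates can serve for maintenance if seeded with tenfold concentrated bacteria. Give starved worms two or three well-fed generations before experiments, and repeat any RNAi done on the thin lawns.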